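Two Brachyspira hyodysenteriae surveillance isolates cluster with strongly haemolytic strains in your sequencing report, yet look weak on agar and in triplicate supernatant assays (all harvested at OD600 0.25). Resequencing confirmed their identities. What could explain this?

My best bet is that they are strongly haemolytic, but only in denser cultures. Some B. hyodysenteriae strains look weak on agar and at OD600 0.25, yet match a strong reference at about 0.55. Known European weak isolates largely form their own subclade, so your clustering is good reason to retest. I would consider these causes in order:

1. They produce haemolysin later or grow poorly. Activity can depend on density differently in different strains, and neither triplicates at one density nor agreement with agar excludes that. Poor growth could also affect both tests, so check motility.

2. A haemolysin gene or its regulation has changed. Clustering reflects overall ancestry, so it can miss a small change. Compare both isolates with their nearest strong relatives at hlyA, tlyA, tlyB, tlyC and the other annotated haemolysin genes. Look for substitutions, frameshifts and insertions, including in promoters. Intact genes would not exclude a regulatory or export defect.

3. The stocks are mixed or have changed during passage. A weak variant could take over without altering the identification. Return to the earliest frozen stocks, purify and test several subclones, and check your reads for mixed alleles.

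The quickest way to separate these is one time course comparing early and current stocks, alongside a strong control such as B204 and a weak one such as B. innocens, matched for density at each harvest. Sample at OD600 0.25 and about 0.55, then into stationary phase, since 0.55 is only a working value. Use the same batches of broth, serum and washed red cells. Assay twofold dilutions with broth and detergent controls, keeping supernatants cold and testing promptly because activity can decay. Read parallel blood plates at days three to six.

If activity catches up, record them as strong in capacity but density dependent. A strong early stock points to a change in culture. If they stay clearly below the strong control at every density despite good growth, report them as weakly haemolytic B. hyodysenteriae and note the discordant clustering, without assuming they are avirulent. Should you need a mechanism and the sequence comparison shows nothing, try RT-qPCR of the haemolysin genes next.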